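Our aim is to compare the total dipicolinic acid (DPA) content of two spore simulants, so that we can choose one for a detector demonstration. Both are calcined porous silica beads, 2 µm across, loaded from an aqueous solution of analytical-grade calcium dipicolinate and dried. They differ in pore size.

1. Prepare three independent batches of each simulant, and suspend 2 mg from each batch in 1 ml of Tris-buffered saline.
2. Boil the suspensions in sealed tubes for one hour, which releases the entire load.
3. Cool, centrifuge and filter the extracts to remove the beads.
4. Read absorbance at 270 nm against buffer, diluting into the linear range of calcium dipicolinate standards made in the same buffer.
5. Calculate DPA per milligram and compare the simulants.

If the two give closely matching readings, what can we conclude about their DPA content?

Absorbance at 270 nm is not specific to DPA, so my first question is whether anything else in these extracts could contribute to it. With real spores I would worry about proteins and nucleic acids, but these beads contain neither. Calcination should have burned off any organic template used to form the pores, and the only thing added afterward is analytical-grade calcium dipicolinate. A little silica may dissolve during an hour in hot buffer, perhaps more from one bead type than the other, but dissolved silica has essentially no absorbance at this wavelength. Tris and saline contribute very little, and the blank covers them.

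I next wonder whether pore size could distort the comparison. Narrow pores might release their contents more slowly, which would matter in a brief extraction, but the boil releases the entire load. DPA is stable enough that I would not expect appreciable loss at that temperature, and the sealed tubes prevent concentration by evaporation. Suspended beads could scatter light and mimic absorbance, but particles 2 µm across are readily removed by centrifuging and filtering.

That leaves the conversion from absorbance to amount. The spectrum of DPA depends somewhat on pH and calcium binding, but both simulants and the standards contain the same salt in the same buffer, so I expect them to respond alike. Dilution into the linear range rules out a false match caused by saturating the instrument. Three independent batches of each will also show how much the loading and weighing vary, which sets the scale for judging how close the agreement is.

I am therefore confident that the measurement means what it appears to mean. If the readings match closely after accounting for dilution and weighed mass, you can conclude that the two simulants contain about the same total DPA per milligram, to within the batch variation you observe. Total content would then give you no reason to prefer one over the other. I would go ahead as outlined.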